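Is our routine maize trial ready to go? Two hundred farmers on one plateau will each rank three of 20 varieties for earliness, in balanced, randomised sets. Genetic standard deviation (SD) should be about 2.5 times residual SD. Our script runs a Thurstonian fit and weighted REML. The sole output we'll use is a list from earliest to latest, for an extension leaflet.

Large differences judged by rank always make me pause. When an entry's placing is hardly ever overturned, its distance from the rest is poorly known, and precision weighting nearly ignores it. Your earliest and latest maize may well be treated that way, so the script's genetic SD could be too low.

For that to hurt, however, something must depend on the spread, and your leaflet uses only the sequence. A variety that keeps coming first belongs at the early end, however uncertain its lead.

Estimating genetic SD above twice the residual SD may take over 100 farms per variety, compared with about 30 below it. The order of the Thurstonian means remains well estimated without that increase, so go ahead with your 30 apiece, taking the list from those means, since the REML predictions can pull the extremes towards the middle.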